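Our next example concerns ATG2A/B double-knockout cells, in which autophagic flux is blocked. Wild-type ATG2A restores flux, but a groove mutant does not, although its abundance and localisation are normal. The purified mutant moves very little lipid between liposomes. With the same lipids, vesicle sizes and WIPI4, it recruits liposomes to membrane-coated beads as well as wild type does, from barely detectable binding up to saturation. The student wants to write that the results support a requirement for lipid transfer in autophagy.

She can write that. A failed rescue is ambiguous when a mutation might also have weakened the protein's ability to hold two membranes together. Here the same mutant captures a second membrane normally, under the conditions used for transfer and at doses where saturation could not conceal a weakness. So we analyse her rescue in the ordinary way.

First, establish the range of the cellular assay. Calculate flux in the knockout and in the wild-type add-back using the same readout. If she used LC3 blots, that means normalising LC3-II to loading and subtracting the untreated value from the value with a lysosomal inhibitor. Recovery with wild type ties the defect to the loss of ATG2.

Second, place the mutant within that range. Subtract knockout flux from mutant flux, and divide by wild-type flux minus knockout flux. Zero means no rescue, and one means full rescue. Do this for each independent experiment, and show the individual values with their uncertainty.

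Third, present the abundance and localisation data alongside, so that readers can see that the protein was made and delivered.

Fourth, quantify transfer. For a standard dequenching assay, divide each NBD reading by the fluorescence after detergent has dissolved the liposomes. Plot the protein-free background, and compare the initial rates of mutant and wild type at equal concentrations. Put her existing bead curves in the neighbouring panel.

Finally, state the conclusion: "The mutant retained membrane tethering but was defective in lipid transfer and failed to restore flux, supporting a requirement for ATG2A-mediated lipid transfer in autophagy."

She needs no further experiment for that sentence and no qualification about tethering. The measurements she already has justify it, and she can go on to assemble the figure.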